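Can the handle used to recover a molecule change what it binds?

Chemists find a compound's RNA targets by crosslinking it to them with light. A capture tag built into the compound can collect so much unrelated RNA that the real target is obscured, probably because the tag or its linker is slightly sticky. Attaching it after crosslinking works better.

Biochemists test whether the bacterial shell proteins CcmK3 and CcmK4 associate by purifying them together. Tagging both C-termini understates the association. One fusion is probably cut by proteases, and same-end tagging also weakens the signal for unknown reasons. The mechanisms differ, but both handles alter the interaction being measured.

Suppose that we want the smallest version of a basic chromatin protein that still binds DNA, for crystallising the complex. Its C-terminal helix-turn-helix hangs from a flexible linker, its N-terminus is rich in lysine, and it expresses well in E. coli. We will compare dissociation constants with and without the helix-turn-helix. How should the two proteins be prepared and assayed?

The convenient route would leave a purification handle on both proteins, perhaps beside a binding surface. Such additions can create contacts, as the RNA tag seems to, or reduce measured association, as with the shell proteins. Here the lysine-rich end may be a second grip on DNA. Covering it could cost the intact protein little, while leaving the truncation little to hold with. Matching tags would then make a dispensable domain appear essential, and we would discard a useful construct.

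Purify both proteins with a cleavable tag, cut it off, and remove tag, protease and uncut material. Failing that, test each terminus in turn. Titrate against about 1 nM labelled duplexes of 20, 40 and 60 bp with matched GC content, because a domain that adds nothing on short DNA may strengthen binding to longer DNA. Choose the construct from the untagged results at the length intended for crystallisation.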